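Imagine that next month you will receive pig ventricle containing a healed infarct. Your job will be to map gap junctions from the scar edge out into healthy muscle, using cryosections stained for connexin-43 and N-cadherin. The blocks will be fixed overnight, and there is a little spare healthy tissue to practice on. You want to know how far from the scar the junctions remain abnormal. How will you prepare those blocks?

You might pick up a glyoxal protocol from a brain lab. Before you do, look for acetic acid in it. In mouse heart fixed overnight, putting 0.8% acid into 3% glyoxal brings a severalfold fall in N-cadherin signal-to-noise, with one antibody if not more. Connexin-43 takes a hit as well, though its size is less settled. If that happened in your blocks, faint junctions could vanish and you might draw the abnormal zone too wide.

Does it happen in pig? We don't know, and that is what your spare tissue is for. Cut matched pieces from one sample. Put one into plain 3% glyoxal, which is 7.5 mL of 40% stock with 92.5 mL of PBS. Put the other into the exact acid recipe you were considering, including any pH adjustment. Fix both overnight at 4 °C, stain both targets, and image without changing the settings. Compare the patterns and the signal against adjacent background.

Adopt the acid version only if it clearly wins and does so again in further samples. Otherwise, ties included, fix your infarct blocks in plain glyoxal.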